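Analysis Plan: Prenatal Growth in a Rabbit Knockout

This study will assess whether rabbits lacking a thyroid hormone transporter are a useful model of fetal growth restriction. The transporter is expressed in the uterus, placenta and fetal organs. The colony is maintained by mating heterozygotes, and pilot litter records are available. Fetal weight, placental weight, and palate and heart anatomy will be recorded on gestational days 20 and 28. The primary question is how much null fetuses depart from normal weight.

Intercrosses and wild-type × wild-type matings will run concurrently for each collection day, using colony breeders matched for age and parity. The second cross is necessary because altered uterine and placental hormone transport could delay or malform wild-type littermates, concealing growth restriction within litters. Pilot between-litter variance will determine the number of does.

Intercross nulls (A), heterozygotes (B), intercross wild types (C) and offspring of wild-type parents (D) will remain separate. Each day's model will contain cross, genotype, sex, litter size and a random litter effect.

The primary estimate will be A − D. It will be divided into the fetal genotype effect, A − C, and the shared effect, C − D. Defects will be scored blind, plotted against weight and checked for persistence on day 28.

If C and D agree within a narrow confidence interval, littermates will suffice for that outcome. If they differ, we will review mating times and litter sizes and report both baselines. The rationale comes from a single mouse line, so we will measure the shared effect without assuming its size or source.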